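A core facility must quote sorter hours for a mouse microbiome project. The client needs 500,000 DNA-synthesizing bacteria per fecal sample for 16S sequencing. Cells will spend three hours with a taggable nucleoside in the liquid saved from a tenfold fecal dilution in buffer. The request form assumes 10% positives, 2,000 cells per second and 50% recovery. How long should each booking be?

A sorter examining R cells per second meets fR positives, where f is the labeled fraction, and recovers a proportion y. Collecting N cells therefore takes t = N/(fRy). The form's assumptions give 5,000 seconds.

However, f is created during incubation. A cell incorporates the nucleoside, EdU, only while copying DNA in the tube. Diluted fecal supernatant gives essentially no labeling, probably because it cannot support replication. As f approaches zero, t grows without limit, so no booking is long enough.

The quote therefore depends on changing the medium. Mix the supernatant 1:1 with reduced BHI containing hemin, and incubate anaerobically with 20 µM EdU for three hours at 37°C. Expect labeling comparable to pure broth. Support for this comes only from healthy mice, so check against a pure-broth tube.

After fixation and click staining, calculate f as positives divided by all DNA-stained cells, minus that fraction in a clicked no-EdU control. Measure it for this cohort, then quote from the formula. Tell the client that the sorted cells represent replication potential in this medium.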